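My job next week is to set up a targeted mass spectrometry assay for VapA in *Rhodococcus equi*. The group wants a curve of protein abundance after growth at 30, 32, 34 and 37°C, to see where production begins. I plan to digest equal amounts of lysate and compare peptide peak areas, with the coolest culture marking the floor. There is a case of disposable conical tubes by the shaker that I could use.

I'll grow the whole series in glass, including the 30°C starter, and put that on the sample sheet. Some plastic tubes turn VapA on at 30°C. With those, my floor could already be raised, and I would blame temperature for protein induced by the container. The spectrometer cannot tell the two apart.

To use the conicals, I'd need at least three from that lot to match three glass tubes in peak area after 18 hours at 30°C, all from one starter, with a 37°C glass positive. Borrowing glassware is quicker, so I'll reserve a rack today.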